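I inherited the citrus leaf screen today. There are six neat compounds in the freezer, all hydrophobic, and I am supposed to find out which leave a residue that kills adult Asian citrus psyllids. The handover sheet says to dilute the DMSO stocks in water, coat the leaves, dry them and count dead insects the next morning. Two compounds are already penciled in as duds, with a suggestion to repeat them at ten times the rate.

I can't trust those two verdicts yet. Nothing in this mixture is there to wet a waxy leaf, and a poorly delivered compound can look harmless at well over ten times an otherwise effective rate. I'll try surfactant at the existing rates first.

My diluent will be 0.01% Tween-80, made from 1 mL of 1% aqueous stock brought to 100 mL. Every dose and its blank will contain it, with DMSO held near 0.1%. Once the leaves dry, I'll cage the adults over the deposit.

Tomorrow morning is too early for a final count, since death can take two days. I'll tally intoxication and death separately at 24, 48 and 72 hours. Blanks must stay below 10% mortality, and I'll apply (T − C)/(1 − C) to the treated and control fractions dead.

The benefit is known for only a little chemistry, so I want matching leaves without Tween-80, including their own blanks. If only the surfactant leaves work, the old recipe was limiting. If neither set works, I'll revisit adjuvants and rates. Each result gets its vehicle written beside it.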